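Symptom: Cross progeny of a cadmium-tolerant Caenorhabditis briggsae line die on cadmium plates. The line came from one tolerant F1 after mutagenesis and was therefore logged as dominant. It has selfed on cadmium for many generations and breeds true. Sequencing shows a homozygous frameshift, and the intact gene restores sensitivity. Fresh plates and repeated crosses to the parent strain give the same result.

Possible cause: The frameshift is recessive, and the founder had help from a second heterozygous mutation in the same pathway. Frameshift homozygotes no longer needed that help. If the second mutation was lethal or sterile when homozygous, it could be lost despite continuous cadmium exposure. Resequencing today's line cannot recover an allele that has gone.

Remedy: Thaw the stock closest to the founder, from before any backcross, and sequence it with the parent. Turn off the homozygous-only filter and any tight window around 50% of reads. Retain missense, nonsense, splice and frameshift variants, including those in essential genes and those absent later. Reduce the list by mapping. Standard C. briggsae responds poorly to feeding RNAi, so use injection or edited alleles to test candidates.

Confirmation: This explanation rests on slender evidence and needs a direct test. Rebuild both single heterozygotes and the double in a clean background, then expose many of each to the original concentration. Survival confined to the double supports it, even if the survivors are stunted. Keep the partner balanced and genotype it after thawing.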